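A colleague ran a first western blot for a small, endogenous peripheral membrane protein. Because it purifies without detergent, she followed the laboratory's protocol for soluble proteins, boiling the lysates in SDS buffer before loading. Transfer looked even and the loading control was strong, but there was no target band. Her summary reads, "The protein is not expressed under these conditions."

Blank lanes arise when protein is scarce, but also when preparation destroys its signal. Boiling can do this even to a soluble, globular membrane-associated protein while sparing the loading control. How often is unknown, so she should check directly. She should lyse cells cold with protease inhibitors, add reducing sample buffer, and blot equal aliquots together, one left at room temperature for 10–15 minutes and one held at 95 °C for 5. A band found only without heat, and absent from a knockout, would overturn her conclusion. Meanwhile, she should write "not detected."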